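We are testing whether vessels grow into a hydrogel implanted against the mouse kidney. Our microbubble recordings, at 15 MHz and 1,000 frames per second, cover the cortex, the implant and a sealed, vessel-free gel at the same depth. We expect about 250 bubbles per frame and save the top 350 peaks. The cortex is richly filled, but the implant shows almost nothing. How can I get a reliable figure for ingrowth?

The usual first move would be to inject more bubbles, but that could just fill your 350 places with more cortical echoes. Clutter and noise probably compete for those places too, so an entire faint bed can vanish despite your margin.

Instead, repeat the reconstruction with the peak quota disabled and nothing else altered. Branching vessels in the implant, clearly above the sealed gel's background, would show a processing loss. The evidence comes from limited eye imaging, so this check matters in your tissue.

That image will be too contaminated to quantify. For your figure, register the frames and apply SVD clutter filtering. If tissue lingers, add a 50 Hz high-pass filter, lowering it if you need axial speeds under about 2.5 mm/s. Provided the sealed gel has representative noise, subtract its intensity standard deviation across the dataset. Separate the two flow directions, localize without a quota, and require tracks to span 10 consecutive frames.

The sealed gel should end up almost blank. If the implant does too, examine filter losses, plane and sensitivity before concluding that nothing grew.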